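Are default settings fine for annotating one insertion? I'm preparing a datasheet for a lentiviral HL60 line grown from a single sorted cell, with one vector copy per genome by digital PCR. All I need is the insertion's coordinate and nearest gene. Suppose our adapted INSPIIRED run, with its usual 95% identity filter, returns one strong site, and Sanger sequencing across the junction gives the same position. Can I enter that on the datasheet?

Yes. Extra checks matter when you are estimating clone shares or ruling out dominance, because in HL60 that filter can nearly erase an occasional real site and shear-length counts can underestimate large clones. Your line has one vector copy, and you would have found it and confirmed its position independently. That leaves no missing insertion to recover, and you aren't reporting an abundance. Looser filtering or a second pipeline would add nothing to the answer. Keep the defaults and enter the coordinate and nearest gene.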